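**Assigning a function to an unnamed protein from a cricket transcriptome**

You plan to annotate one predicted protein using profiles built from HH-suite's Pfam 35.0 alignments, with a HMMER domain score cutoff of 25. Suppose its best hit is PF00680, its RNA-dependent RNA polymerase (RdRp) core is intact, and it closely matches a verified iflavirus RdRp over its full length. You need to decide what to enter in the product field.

**When this hit needs further work.** Profiles made from HH-suite's PF00680 and PF05919 alignments mostly retrieve proteins resembling reverse transcriptases (RTs) when they are run at this cutoff across large databases of unknown proteins. If the family name is your only evidence, you need to compare the protein against RTs before calling it a viral RdRp.

**Diagnosis.** Your protein has evidence independent of that name. It combines a complete RdRp core with close, end-to-end agreement with a verified viral enzyme. An RT can share enough distant similarity to pass a permissive profile search, but it would not give that combination. The ordinary best-hit reading is correct, and there is no need to build trees or separate RdRp and RT profiles.

**Action.** Record the domain coordinates and the accession of the matching iflavirus polymerase. Note the alignment coverage and intact core in the evidence field so that a curator can see the basis of the assignment. Enter "viral RNA-dependent RNA polymerase" as the product and continue with the annotation.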